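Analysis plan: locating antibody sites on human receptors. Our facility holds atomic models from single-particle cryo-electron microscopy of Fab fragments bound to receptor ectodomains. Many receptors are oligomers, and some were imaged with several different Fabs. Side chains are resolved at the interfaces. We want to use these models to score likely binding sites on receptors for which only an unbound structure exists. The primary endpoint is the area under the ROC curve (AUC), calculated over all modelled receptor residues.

The main design decision is that buried residues will stay in the reference counts. Restricting the reference to accessible residues seems natural, but would remove the surface-versus-core composition that our endpoint rewards. Cutoffs of 5–10% relative accessibility can cost several hundredths of AUC, and adding exposure afterwards does not fully repair the loss.

1. We will split receptors into folds by homology and confine all fitting and tuning to training folds.

2. Residues within 4 Å of a Fab will count as epitope. All others will form the background, with no filtering or matching by accessibility.

3. After down-weighting redundant sequences and adding pseudocounts, we will calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.

4. Using the biological assembly stripped of Fabs, we will give each residue a score S by summing L over residues within Cα distance k, weighted by 1 − 0.8d/k at distance d. We will search 4–28 Å, anticipating an optimum near 22 Å, without smoothing along the sequence.

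5. Exposure E will initially be the negated neighbour count in the half-sphere facing the side chain. We will tune α in (1 − α)S + αE and judge alternative exposure measures by combined performance. We expect E to add only about 0.01.

6. When evaluating a complex, we will omit that receptor's other known epitopes from the negatives.

7. We will compare S, E and their combination on identical folds, calculating AUC per antigen, averaging within families and pairing by family. A surface-filtered table will be adopted only if it wins under this procedure.

8. We will inspect confident false positives for absent subunits, glycans or membrane.

Our report will state that the AUC partly measures surface recognition, so the table is not pure antibody preference. The best background for ranking exposed residues alone is unsettled, and that use would require comparing both tables by surface-only AUC.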